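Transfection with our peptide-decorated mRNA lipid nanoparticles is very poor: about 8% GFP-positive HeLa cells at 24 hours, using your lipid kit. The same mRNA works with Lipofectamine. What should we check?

My first suspect is the peptide decoration, since extra PEG lipid or the coupling conditions can reduce uptake and endosomal escape. Split one batch, decorate half, and test both halves beside Lipofectamine at about 50, 150 and 500 ng of encapsulated mRNA per well of a 24-well plate.

If only the plain particles work, reduce the peptide lipid to 0.1 to 0.5 mol% and keep total PEG lipid near 1.5 mol%. Try adding it after particle formation, particularly if the peptide is cationic and could compete for RNA. Remove free peptide, and confirm that HeLa cells express its receptor.

If both fail, check the particles by RiboGreen with and without Triton, and by DLS. Aim for over 80% encapsulation, roughly 60 to 120 nm and a PDI below 0.2. If they miss, remake them with fully dissolved lipids and rapid mixing. Typical conditions are pH 4 buffer, a 3:1 aqueous to ethanol ratio and an N/P ratio near 6, unless the kit specifies otherwise. Dialyse promptly into PBS, store at 4 °C and avoid freezing or vortexing.

If the particles look good, check the medium. Unlike Lipofectamine, these particles generally rely on serum ApoE for uptake, so use 10% serum or add about 1 µg/mL ApoE3. Should plain particles still fail, send us the lot number and those measurements so we can investigate the kit.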